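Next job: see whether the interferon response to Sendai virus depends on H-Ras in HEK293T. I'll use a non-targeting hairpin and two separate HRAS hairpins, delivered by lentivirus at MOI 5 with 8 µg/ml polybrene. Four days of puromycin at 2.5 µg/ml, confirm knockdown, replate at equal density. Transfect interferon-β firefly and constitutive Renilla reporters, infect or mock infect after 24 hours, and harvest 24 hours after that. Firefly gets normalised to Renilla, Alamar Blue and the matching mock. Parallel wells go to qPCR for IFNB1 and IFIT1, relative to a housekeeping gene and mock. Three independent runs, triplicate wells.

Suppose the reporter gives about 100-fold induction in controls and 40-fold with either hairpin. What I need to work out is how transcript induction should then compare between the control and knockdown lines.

H-Ras regulates growth, so the knockdown lines might give less signal just because they are sparser or less active. To explain a drop from 100-fold to 40-fold, though, that effect would have to survive equal replating, correction for Renilla and Alamar Blue, and division by each line's own mock. Differences in cell number and general expression largely cancel in those steps. HEK293T cells also retain K-Ras and N-Ras and carry large T antigen, making a severe slowdown over this short assay unlikely. Agreement between two hairpins supports H-Ras loss as the cause of the weaker response.

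The reporter and endogenous IFNB1 respond to the same RIG-I-driven activation of IRF3 and NF-κB, so I expect lower IFNB1 induction in both knockdown lines. A rough estimate is 40% of control, or about 1.3 cycles less induction by qPCR, although the absolute folds need not match the reporter. IFIT1, driven by both IRF3 and secreted interferon, should also fall, perhaps by less. Both transcripts should remain clearly induced above mock.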